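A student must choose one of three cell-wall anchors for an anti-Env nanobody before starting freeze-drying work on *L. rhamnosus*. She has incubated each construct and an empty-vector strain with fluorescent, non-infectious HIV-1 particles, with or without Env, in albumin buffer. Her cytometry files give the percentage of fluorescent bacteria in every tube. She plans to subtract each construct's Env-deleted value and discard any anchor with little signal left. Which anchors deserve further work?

Particles lacking Env still carry producer-cell glycoproteins, and they can adhere to lactobacilli more than Env-bearing particles do. Bacterial lectins are the probable cause.

**1. Why might her rule discard a useful anchor?**

It can subtract more background than the Env-bearing sample contains, making real capture look negligible. Albumin offers no protection because it leaves sugar-binding sites free. A warning sign is greater labeling of empty-vector cells by Env-deleted than by Env-bearing particles.

**2. What should she do before choosing?**

She should repeat the binding in PBS with 2% BSA, with and without 50 mM methyl-α-D-mannopyranoside, testing both p24-matched stocks on every strain. The sugar should cut Env-deleted binding to roughly a fifth while sparing capture. Support comes from only one strain and particle system, so she must verify both effects.

**3. Which number should guide her choice?**

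She should use each construct's Env-bearing signal minus the empty-vector Env-bearing signal, both with sugar. Staining the display tag separately will show whether a low score reflects few cells displaying the nanobody.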